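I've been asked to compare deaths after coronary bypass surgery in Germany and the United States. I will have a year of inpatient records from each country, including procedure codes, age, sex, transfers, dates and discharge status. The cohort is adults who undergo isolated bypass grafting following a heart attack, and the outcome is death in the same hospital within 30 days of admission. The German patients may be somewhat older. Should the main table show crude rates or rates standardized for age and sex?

My first question is whether a patient could die in either country without reaching my files. That happens when the cohort is everyone hospitalized with a heart attack. U.S. inpatient data leave out people who die in the emergency department before admission, whereas German data count them, so Germany is penalized even when the diagnosis codes match.

But entry to my cohort requires a bypass operation, and bypass patients are admitted by definition. Someone who dies in the emergency department without surgery belongs to neither country's cohort. Someone who dies in the operating room has an inpatient record in both. I have no missing deaths to add, and removing same-day stays would only throw away real operative deaths.

That leaves the choice I was asked about. Mortality rises with age, so crude rates could make the older population look worse for that reason alone. Here is how I will proceed.

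1. I will apply equivalent procedure and diagnosis definitions to both files, keeping same-day stays and transferred inpatients.
2. For each country, I will count the cases, N, and their same-hospital deaths within 30 days, D. The crude rate is D/N.
3. I will repeat that calculation within each sex and 5-year age group.
4. I will weight each group's rate by its share of the two cohorts combined and add up the results, giving one standardized rate per country.
5. I will divide the German rate by the U.S. rate and calculate a confidence interval.
6. I will tabulate length of stay, because earlier discharge leaves less time for a death to occur in hospital. Severity may differ too, so a gap would not establish that one country's surgery is better.

The main table will show standardized rates for all the bypass patients, with the crude rates underneath for reference.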